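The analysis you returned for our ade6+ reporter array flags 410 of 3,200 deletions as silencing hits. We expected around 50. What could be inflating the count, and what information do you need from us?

My best bet is that the hit threshold is too permissive for the variation between plates, though I need to check that against the raw data. You have 13% of strains flagged, and an uncorrected p < 0.05 would give about 160 by chance alone. Please hold off on retesting all 410.

These are the causes I'd consider, likeliest first:

- The cutoff may ignore multiple testing or treat adjacent pinned spots as independent replicates. Most hits would then sit just past the threshold. The fix is to require both a 5% false discovery rate and a meaningful effect size in independent replicates.
- Plate, edge or lighting effects may be shifting the colour. Hits would cluster by position or batch, and normalising to each plate's median with a spatial correction should remove them.
- Small colonies may be scoring as pale because they have less pigment. Colour would track size, so strains should be compared with others of similar size and empty positions excluded.
- Some strains may be pale for other reasons, including altered pigment formation, surviving diploids or retention of the library's ade6 allele. These need genotyping or a second assay.

The quickest way to separate these is to map the hits onto the plates and plot colour against colony size, with controls marked.

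To do that, please send:

- The original images, including any adenine-free plates, plate maps and the results file you received.
- The positions of the parent and positive controls, and which replicates came from independent crosses.
- The reporter genotype and insertion site, selection steps, adenine concentration, temperature, imaging day and media batches.
- The basis for expecting 50, plus any strains you already know to be positive or negative.

I wouldn't tune the cutoff to give 50, since weak hits may be real. If the list stays long after correction and your reporter is pericentromeric, repin the array without adenine and shortlist strong and intermediate growers whatever their colour, since intermediate pink is a poor guide to silencing. Check that known silencing genes are better enriched this way than by your colour scores. Then restreak about 30 from across the score range beside the parent and clr4Δ, and check reporter RNA or a ura4+ reporter. Set the cutoff where confirmation falls away.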